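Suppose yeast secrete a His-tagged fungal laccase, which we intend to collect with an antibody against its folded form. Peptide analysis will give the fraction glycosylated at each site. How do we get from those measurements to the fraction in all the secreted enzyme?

Let secreted occupancy be p, and let purification recover occupied and vacant molecules with efficiencies a and b. We measure pa/[pa + (1 − p)b], which for a partly filled site equals p only when a = b.

Unequal recovery is, in my view, why PGT145-purified BG505 Env reads over 20% above tag-purified trimer at a few sites, even outside the epitope. Laccase need not do likewise, and tags may have their own bias.

So split one harvest between antibody and Ni-NTA with size exclusion, compare every site, and report both labeled values wherever a gap recurs in a second harvest.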